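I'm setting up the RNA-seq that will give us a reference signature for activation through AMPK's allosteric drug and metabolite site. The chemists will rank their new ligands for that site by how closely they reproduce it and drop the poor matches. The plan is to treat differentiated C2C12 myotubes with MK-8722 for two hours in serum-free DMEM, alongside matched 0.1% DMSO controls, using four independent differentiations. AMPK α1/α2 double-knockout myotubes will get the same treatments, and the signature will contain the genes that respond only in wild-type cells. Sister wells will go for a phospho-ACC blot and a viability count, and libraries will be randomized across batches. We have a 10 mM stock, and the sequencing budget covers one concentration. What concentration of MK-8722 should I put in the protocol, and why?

MK-8722 activates purified AMPK complexes at a few to a few tens of nanomolar, with the β2 complexes important in muscle at the weaker end. Intact cells need more, so a very low dose risks a faint signature biased towards β1. Your stock makes 10 µM the convenient choice at 0.1% DMSO, and that would be reasonable if you only wanted to switch AMPK fully on for a blot. Your signature, though, has to represent one particular way of switching it on. Serum-free DMEM also has no albumin to bind this lipophilic compound, so a given dose should deliver more free drug than it would in serum.

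The double knockout should remove most off-target responses that occur independently of AMPK. It cannot remove those that pass through AMPK. If excess compound mildly impairs mitochondria, AMP and ADP will rise and activate the kinase through its γ subunit. The resulting genes could respond only in wild-type cells and pass your filter. The chemists might then favour ligands that cause energy stress and drop cleaner ones.

I don't know that MK-8722 does this at 10 µM in your myotubes, but your checks would not reveal it. ACC is phosphorylated by either route and saturates early, and cells can remain fully viable through two hours of energy stress. Independent differentiations and randomized libraries deal well with noise and batch effects, but would reproduce this bias faithfully.

The dose should therefore sit comfortably above what β2 complexes need, with little surplus. I expect 1 µM to give strong activation in serum-free medium, while another tenfold would probably add more risk than useful signal. I am fairly confident of that range, though less so of the exact optimum.

Put 1 µM in the protocol, diluted 1:1,000 from a 1 mM intermediate in DMSO so the vehicle stays at 0.1%. Before sequencing, measure AMP, ADP and ATP in sister wells at two hours to confirm that phospho-ACC has risen while the nucleotide ratios still match the vehicle.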